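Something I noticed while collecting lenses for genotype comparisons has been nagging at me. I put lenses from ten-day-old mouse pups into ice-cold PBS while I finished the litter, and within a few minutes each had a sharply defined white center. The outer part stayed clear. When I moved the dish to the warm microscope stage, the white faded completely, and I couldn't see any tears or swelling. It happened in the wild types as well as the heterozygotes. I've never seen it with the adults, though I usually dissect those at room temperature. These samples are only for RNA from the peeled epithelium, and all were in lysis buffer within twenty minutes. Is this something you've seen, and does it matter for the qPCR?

This is cold cataract, a well-known and reversible effect in young rodent lenses, and it shouldn't matter for your qPCR. On cooling, the concentrated gamma-crystallins in the lens nucleus separate into protein-rich and protein-poor phases that scatter light. Warming lets them mix again, which is why the white vanished. Adult lenses are much less prone to it, and you haven't been chilling those anyway.

The change is physical and confined to the central fibers, so the epithelium you peel is unaffected. Twenty minutes to lysis, mostly on ice, is fine, and I'd use these samples as planned.

For the next litter, I'd keep to three habits:

1. Keep using cold PBS, with similar handling times and as little time on the warm stage as possible. Alternate genotypes if you know them, so dissection order doesn't bias the comparison.

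2. Score or photograph transparency before chilling, ideally in PBS at 37°C, because pup lenses can cloud even at room temperature. An opacity that persists after warming deserves a closer look.

3. Peel away as much adherent fiber material as you can, since variable carryover is a much likelier source of qPCR noise. A fiber-enriched transcript such as Mip will flag contaminated samples.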